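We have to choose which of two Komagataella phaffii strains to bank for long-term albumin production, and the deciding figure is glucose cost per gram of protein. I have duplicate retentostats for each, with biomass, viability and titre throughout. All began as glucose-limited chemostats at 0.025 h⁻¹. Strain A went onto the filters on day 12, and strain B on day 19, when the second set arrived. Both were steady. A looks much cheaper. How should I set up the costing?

Hold the costing until you have a matched comparison. A had 7.2 volume changes in the chemostat and B had 11.4. In this yeast, a delay of that order can roughly double maintenance during retention and lower viability. Steady readings do not rule this out, so your costing could charge B for the late delivery.

1. Keep the existing groups separate. Do not simply halve B's maintenance, because the evidence is too narrow to supply a correction factor.
2. Repeat both strains in replicate, inoculating only once the filters are in hand. Confirm steady state and switch all vessels on day 12. Adding day 19 runs of B would test the delay itself.
3. Fit each run, allowing for death, with glucose uptake per viable biomass equal to maintenance, plus growth rate divided by maximum biomass yield, plus specific production rate divided by maximum product yield.
4. Check the biomass curves against predictions from each strain's slow chemostats.

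Then divide glucose cost by albumin collected over the same period in the matched runs, and choose on that figure.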